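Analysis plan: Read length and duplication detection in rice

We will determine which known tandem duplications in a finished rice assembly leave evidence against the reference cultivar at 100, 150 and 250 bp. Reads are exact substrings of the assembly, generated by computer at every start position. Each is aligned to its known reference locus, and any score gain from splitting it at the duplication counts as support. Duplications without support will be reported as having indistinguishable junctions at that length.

With instrument data, that interpretation would require more evidence. Distinctive junctions often lack support because hardly any correctly sequenced reads cross them, so one would measure both junction distinctiveness and error-free coverage on the alternative allele before naming a cause.

Our reads, however, are exact copies taken from every position. Each junction is crossed by every possible window, none contains a sequencing error, and none can be lost to a distant locus. Because any score gain counts, no caller threshold intervenes either. The planned interpretation therefore holds, and a separate audit of junction coverage would add nothing.

We will count supporting reads for each duplication at each length and classify those with zero as indistinguishable by split alignment. We will report that fraction by duplication size, together with the shortest tested length at which each event gains support. Alignment scoring will stay fixed throughout. The conclusions will describe the limits set by sequence and read length, and real libraries may detect fewer events.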